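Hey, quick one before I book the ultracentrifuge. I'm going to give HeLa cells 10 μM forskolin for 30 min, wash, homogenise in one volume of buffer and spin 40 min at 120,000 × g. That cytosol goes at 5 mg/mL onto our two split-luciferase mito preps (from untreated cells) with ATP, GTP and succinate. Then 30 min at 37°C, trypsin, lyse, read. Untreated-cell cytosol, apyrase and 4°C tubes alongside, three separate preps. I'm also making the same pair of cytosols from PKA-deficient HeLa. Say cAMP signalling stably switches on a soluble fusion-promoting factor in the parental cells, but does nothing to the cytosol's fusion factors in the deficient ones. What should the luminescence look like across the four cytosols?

Forskolin-treated parental cytosol should give more light than untreated parental, while the two PKA-deficient cytosols should roughly match each other. Apyrase and 4°C tubes should sit near background. Compare treated with untreated within each line, since their baselines may differ.

A stably activated soluble factor will stay in the supernatant and increase matrix mixing, giving more trypsin-protected luciferase. Forskolin carryover is unlikely to matter: washing and dilution leave well below the original 10 μM, and its target, membrane-bound adenylyl cyclase, pellets out of the cytosol. Any direct effect on the mitochondria or reporter would also show up in your deficient pair. Go ahead and book the spin.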